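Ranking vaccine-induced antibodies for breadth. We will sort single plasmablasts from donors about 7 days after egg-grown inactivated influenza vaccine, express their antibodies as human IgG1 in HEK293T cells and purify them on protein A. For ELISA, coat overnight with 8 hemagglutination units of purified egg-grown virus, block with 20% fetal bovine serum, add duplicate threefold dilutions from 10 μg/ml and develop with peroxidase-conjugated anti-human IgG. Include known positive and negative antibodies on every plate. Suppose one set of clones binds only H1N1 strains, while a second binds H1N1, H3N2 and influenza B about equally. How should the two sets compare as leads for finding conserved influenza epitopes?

Let's ask what makes a well change colour. We detect human IgG bound to anything in the coating, and even purified egg-grown virus carries chicken-derived material, including glycans attached to its own glycoproteins. Our donors received that same material in the vaccine, so some plasmablasts may recognise it.

Now suppose we have no antibodies against conserved viral epitopes at all. An antibody to an egg glycan would still bind H1N1, H3N2 and influenza B about equally, exactly like our second set, while both plate controls behaved perfectly. By comparison, antibodies spanning the haemagglutinins of influenza A and B are very rare. Internal proteins could explain binding across A subtypes, but they differ substantially in B. A whole set with equal binding therefore fits shared egg material much better.

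General stickiness or binding to the serum block could also produce this pattern. That is less likely if the curves show strong, saturable binding, and blocked wells without virus would expose it.

So we should rank the H1N1-only set higher for now. Its selectivity argues for a real viral epitope, potentially conserved within that subtype if the strains are well separated. The second set most likely recognises egg-derived glycans. Before pursuing it, we should test mammalian-cell-grown versions of the same strains, recombinant haemagglutinin and neuraminidase, uninfected allantoic fluid and an unrelated egg-grown virus. We expect binding to follow egg origin, and only clones that keep their breadth on egg-free influenza antigens should advance as broad leads.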